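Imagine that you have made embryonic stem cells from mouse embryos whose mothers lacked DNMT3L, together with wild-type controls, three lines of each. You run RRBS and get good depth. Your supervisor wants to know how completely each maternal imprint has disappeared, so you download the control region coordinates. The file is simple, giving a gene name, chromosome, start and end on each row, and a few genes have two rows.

Notice those genes with two rows. Two nearby intervals may be pieces of a single differentially methylated region, and your RRBS fragments may sit squarely between them. Keep only overlapping CpGs and you could lose almost the whole locus, however deeply you sequenced. A single row can also stop short.

So run your differential test on the entire genome, and then look at each neighbourhood, including the gap and about two kilobases each way. Show every CpG that has twenty or more reads in all six lines. Do the controls hover around fifty percent while the mutants consistently approach zero? If that holds through the gap, join the rows. If it carries on beyond an end, follow it to the last CpG that shows it, and go no further.

Hold those boundaries constant and take the mean percent methylation of all eligible CpGs, significant or otherwise. Present values and site counts with and without your edits. Most rows should need none. This practice rests on few loci, and selecting edges can flatter your effect, so test important edits in new lines.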